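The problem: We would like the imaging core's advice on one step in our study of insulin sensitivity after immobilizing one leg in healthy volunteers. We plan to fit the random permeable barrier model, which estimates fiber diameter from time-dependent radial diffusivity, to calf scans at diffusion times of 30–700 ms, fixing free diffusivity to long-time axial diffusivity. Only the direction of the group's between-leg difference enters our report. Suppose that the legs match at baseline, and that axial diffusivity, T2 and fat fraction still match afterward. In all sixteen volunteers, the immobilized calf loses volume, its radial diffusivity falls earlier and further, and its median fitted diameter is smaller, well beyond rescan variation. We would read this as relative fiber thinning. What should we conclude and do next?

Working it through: My first doubt is whether a smaller fitted diameter could come from the fitting and not from the fibers. The model depends on the free diffusivity supplied to it, so a between-leg shift in axial diffusivity could manufacture a size difference. But axial diffusivity still matches. Fixing it to the long-time value may bias both diameters, yet I see no reason for that to reverse their order.

Could edema or fat be changing the signal? Either can accompany disuse, but matching T2 and fat fraction leave little support for them. A pre-existing asymmetry is answered by the baseline scans, and noise is implausible with all sixteen volunteers agreeing well beyond rescan variation.

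Permeability deserves more thought, because it can trade off against size in the fit. Tighter membranes would make radial diffusivity fall further even in unchanged fibers. However, the early decline is governed mainly by membrane surface per volume, and lower permeability alone should not bring the characteristic transition forward. Here the fall is earlier as well as deeper, which is what I expect when water meets membranes sooner. The calf also loses volume, an observation independent of the model that tighter membranes would not explain.

I also wonder whether 700 ms is long enough. Water travels some tens of micrometers in that time, comparable to the usual size of muscle fibers, so the window is sensitive to diameter even if it constrains the largest fibers poorly. That could distort the magnitude, but only the direction is being reported. A change in fiber angle should be largely absorbed by measuring along the tensor's own axes, and substantial mixing of directions should have disturbed axial diffusivity too.

I am therefore confident in the reading, and I do not think a biopsy or further scans are needed for this claim. I would tell the team to conclude that the diffusion measurements indicate thinner fibers in the immobilized calf relative to the other leg, report that direction, and proceed with the insulin sensitivity analysis.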